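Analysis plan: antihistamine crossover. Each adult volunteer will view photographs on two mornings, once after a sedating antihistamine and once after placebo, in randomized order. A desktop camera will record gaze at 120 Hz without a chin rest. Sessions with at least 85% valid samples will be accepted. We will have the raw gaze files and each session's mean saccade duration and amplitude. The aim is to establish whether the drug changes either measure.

A saccade lasts only a handful of samples at this rate, so a brief gap can clip, split or erase it, and long saccades are hit most often. Drooping eyelids could therefore shorten measured saccades even in sessions that are 99% complete. That would be measurement error, although the drug caused it.

For each outcome we will do the following.

1. Calculate each session's percentage of invalid samples during viewing, compare treatments with a paired signed-rank test, and plot the outcome against loss.
2. Fit `outcome ~ treatment + period + (1 | volunteer)`.
3. Refit with `percent_invalid` added as a continuous slope. This is the essential step, because the acceptance threshold does not equalize loss.
4. Report both treatment estimates and the slope with confidence intervals, distinguishing a smaller estimate from a wider interval.
5. Refit without any dominating sessions, and confirm that loss overlaps between treatments, since adjustment cannot work otherwise.

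Only an effect that survives will be called robust to data loss. Any other will be described as inseparable from tracking quality. It could still be real, since loss may also reflect depth of sedation.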